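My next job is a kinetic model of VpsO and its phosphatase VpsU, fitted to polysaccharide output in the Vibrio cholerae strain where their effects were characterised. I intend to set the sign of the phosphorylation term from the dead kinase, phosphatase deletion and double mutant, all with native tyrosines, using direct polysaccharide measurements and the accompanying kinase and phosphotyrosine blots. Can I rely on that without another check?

Yes. In this strain, the overall direction is established. Dead kinase raises output, losing the phosphatase raises phosphorylation and lowers output, and the dead kinase overrides that deletion's colony defect. My blots already cover kinase abundance and loss of phosphorylation in the double mutant.

The trouble would come from entering tail phenylalanine mutants as zero phosphorylation. Some lower output, which would pull my fit toward the opposite sign. I'll leave those out, use the measured kinase levels, and fit output as a decreasing function of overall phosphorylation.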